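The compound PIR3.5 has one job: to show how much of a related enzyme inhibitor's toxicity is mere side effect. In some leukaemia cells, inexplicably, it is the deadlier of the two, swamping any specific killing by the inhibitor.

Migration researchers have a milder problem. Immune cells in a gel with supposedly uniform attractant can still head outward, perhaps because the gel traps some, so subtracting this control shrinks the measured attraction. Both yardsticks mimic the effect under study.

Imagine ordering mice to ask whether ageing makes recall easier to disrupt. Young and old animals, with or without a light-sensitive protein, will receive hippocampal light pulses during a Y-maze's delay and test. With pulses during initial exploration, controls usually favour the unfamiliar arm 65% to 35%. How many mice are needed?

That number depends on a control that is itself treated, and any mimicry reduces the difference available. Flashes alone could weaken preference, much as the control compound kills or the gel steers, making both ages look resistant.

Limited evidence indicates that delay-and-test light can push controls to 50%, probably by distraction, although light during initial exploration leaves them unaffected. With a standard deviation of 12 points, detecting total loss needs roughly 11 mice per group at 65%, and 93 at 55%. Comparing ages needs more. Before ordering, pilot tethered controls of both ages with each timing and with no light. Calculate from the intended timing, and change tasks if it yields chance.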